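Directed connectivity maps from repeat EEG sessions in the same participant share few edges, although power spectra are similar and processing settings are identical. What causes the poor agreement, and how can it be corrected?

The likeliest cause is thresholding noisy estimates. Directed measures are much less reliable than power, so edges near the cutoff come and go even when the underlying pattern is stable.

To check, correlate the unthresholded weights between sessions, then between halves of each session, using equal data lengths. If the weights agree, thresholding is responsible. If even the halves disagree, the estimates are too noisy. If only the sessions disagree, look at preprocessing and participant state.

1. For threshold instability, compare continuous weights or regional averages. If you need binary maps, bootstrap the epochs about 500 times and retain edges appearing in, say, 80% of resamples.

2. The model may be too large for the data, since 64 channels at order 10 require over 40,000 coefficients. Reduce to 8 to 15 regions, downsample to about 128 Hz, and aim for at least five clean minutes. Choose a common order, guided by BIC, and check stability and residual whiteness.

3. Volume conduction creates spurious edges that shift with cap position and channel noise. Suspect this if apparent drivers track differences in signal quality. Use source-reconstructed signals, ideally with digitised electrode positions, and keep edges whose net direction flips when the data are time-reversed.

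4. Identical settings can still remove different ICA components or interpolate different channels. Both reduce rank and destabilise the fit, so compare the logs and model fewer signals than the remaining rank. Fit broadband data, since narrow filtering also distorts the model.

5. Alertness may differ, although similar spectra make this less likely. Match time of day, caffeine and eye condition, and discard drowsy epochs.

If agreement remains poor, pool sessions and report coarser summaries, such as net outflow per region, or use an undirected measure such as orthogonalised amplitude envelope correlation, which tends to repeat better. With several participants, an intraclass correlation above about 0.6 is a reasonable target.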